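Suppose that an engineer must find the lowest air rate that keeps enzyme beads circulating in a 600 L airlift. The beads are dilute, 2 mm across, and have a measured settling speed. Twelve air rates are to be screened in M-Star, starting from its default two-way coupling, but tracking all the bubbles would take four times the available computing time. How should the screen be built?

Uncertain bead drag would ordinarily be the first concern, but the measured settling speed disposes of it. The harder matter is that saving time means letting a few computational objects deliver the momentum of many real ones. Unless each delivers its whole share, the simulated machine is underpowered.

The objects here are bubble parcels, whose force M-Star has by default scaled as the square root of their count. Parcels of 50 roughly halve the liquid velocity while barely altering kLa. Beads would appear to settle at air rates that really carry them, and the blower would be oversized. Even parcels of 10 should lose about a third of the velocity.

The engineer therefore sets the third-law coupling exponent to 1 before choosing a parcel size. This recovers individual-bubble velocities in pilot vessels, although it may be unstable in industrial ones. Parcels of 50 should then just meet the budget. Velocity and holdup are checked against individual tracking, in a scaled-down vessel if need be, before the twelve rates are run.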